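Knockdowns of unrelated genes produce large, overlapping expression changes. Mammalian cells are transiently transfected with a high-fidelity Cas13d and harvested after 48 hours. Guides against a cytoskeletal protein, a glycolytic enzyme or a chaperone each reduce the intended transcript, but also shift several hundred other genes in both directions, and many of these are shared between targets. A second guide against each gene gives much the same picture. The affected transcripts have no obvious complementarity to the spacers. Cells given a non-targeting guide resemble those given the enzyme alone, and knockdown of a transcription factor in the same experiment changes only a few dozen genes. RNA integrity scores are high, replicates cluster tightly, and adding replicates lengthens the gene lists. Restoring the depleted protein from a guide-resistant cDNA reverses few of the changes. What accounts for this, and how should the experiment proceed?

This is most likely collateral RNA cleavage by target-activated Cas13d. Cytoskeletal, glycolytic and chaperone transcripts are typically abundant, so they activate far more enzyme than a transcription factor's does. That explains the shared changes, agreement between guides and failed rescue. Extra replicates simply detect the artifact better. Check which high-fidelity variant you have: DjCas13d can shift hundreds of genes with rRNA intact, whereas hfCas13d usually changes far fewer at similar knockdown.

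- Confirm it by targeting a dispensable reporter at graded expression levels, looking for the same signature. Add spike-ins per cell to reveal global RNA loss.
- If it's DjCas13d, try hfCas13d with the same spacers. The advantage may not hold everywhere, so check before sequencing that targeting doesn't dim an untargeted reporter.
- Otherwise, or if the signature persists, switch abundant targets to CRISPRi or siRNA. Either way, trust changes that reproduce without Cas13 and are rescued.
- With any Cas13d, include an abundance-matched targeting control, because non-targeting guides leave the enzyme inactive. Lower expression and earlier harvest may help, but aren't reliable fixes.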